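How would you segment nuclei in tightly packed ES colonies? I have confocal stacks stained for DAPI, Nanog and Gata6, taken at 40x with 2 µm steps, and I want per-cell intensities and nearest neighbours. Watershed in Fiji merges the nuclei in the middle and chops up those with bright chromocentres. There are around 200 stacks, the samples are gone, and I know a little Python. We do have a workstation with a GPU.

I would use Cellpose on the DAPI channel, segmenting each slice in 2D and stitching the masks into 3D. With 2 µm steps, each nucleus spans only about four to six slices, so stitching usually works better than full 3D segmentation.

- Pick five representative stacks, including your densest colonies. Try the pretrained model with the diameter set to your measured nuclear width in pixels, and start with stitch_threshold at 0.3 and do_3D off.
- If chromocentres still split nuclei, apply a Gaussian blur of 1 to 2 pixels in xy, for segmentation only. Avoid segmenting on Nanog or Gata6, which would bias detection towards positive cells.
- Correct 10 to 20 varied slices in the Cellpose GUI and fine-tune the model. Label every nucleus in each training image, because omissions are learned as background.
- Check stacks you did not train on in napari, including side views. Raise the stitching threshold if nuclei fuse vertically, and lower it if they break between slices. Then batch all 200 with fixed settings, saving the masks and flagging unusually large or small volumes.

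Measure mean intensities on the raw, background-subtracted channels with scikit-image's regionprops_table. Shrink the masks by a pixel or two in xy to reduce spillover, and use each nucleus's central slices if apparent double positives are stacked above one another. Plot intensity against depth, since attenuation can make deep cells look negative. Dividing by DAPI helps, though only approximately, because the channels fade differently.

For neighbours, convert centroids to micrometres before using SciPy's cKDTree, or the coarse z spacing will distort the distances. If you want likely contacts, use Delaunay triangulation with a cutoff of about two nuclear diameters. Flag cells at the image edge, whose neighbours are missing.

If stitching remains poor, StarDist 3D is a good alternative, although it needs annotated volumes. For colony centres that you cannot resolve even by eye, mark nuclear centres and measure small regions around them.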